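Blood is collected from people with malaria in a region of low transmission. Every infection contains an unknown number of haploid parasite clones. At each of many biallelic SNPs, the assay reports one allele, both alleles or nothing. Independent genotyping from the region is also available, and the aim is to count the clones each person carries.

With allele frequency p, m unrelated clones all match with probability p^m + (1 − p)^m. Homozygosity should therefore exclude large m. But missing loci contribute nothing, and THE REAL McCOIL's categorical method must also estimate p. In simulations, for unsettled reasons, a generous maxCOI occasionally gives entirely homozygous single-clone samples very high estimates, especially those rich in missing or minor-allele calls.

So set maxCOI to the highest count that independent local genotyping credibly supports, and start M0 within it. Rerun with other caps, treating jumps in homozygous samples as artifacts.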